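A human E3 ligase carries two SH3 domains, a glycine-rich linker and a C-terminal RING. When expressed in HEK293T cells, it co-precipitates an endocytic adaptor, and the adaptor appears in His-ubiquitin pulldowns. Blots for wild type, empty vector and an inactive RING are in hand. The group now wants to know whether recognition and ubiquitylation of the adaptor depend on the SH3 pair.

At matched expression, a variant's signal can fall through lost domain function, lost linker function or disturbance of the remaining protein. Point mutations confound the first with the third, because damaged domains stay attached. A RING-only fragment confounds the first with the second. Avoiding both problems therefore means excising just the two SH3 folds and preserving the linker. Assay that construct's binding and ubiquitylation against the existing controls. Preserved signals establish dispensability under these conditions. Since cutting can itself disturb a protein, lost signals call for alternative endpoints and a self-ubiquitylation check.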